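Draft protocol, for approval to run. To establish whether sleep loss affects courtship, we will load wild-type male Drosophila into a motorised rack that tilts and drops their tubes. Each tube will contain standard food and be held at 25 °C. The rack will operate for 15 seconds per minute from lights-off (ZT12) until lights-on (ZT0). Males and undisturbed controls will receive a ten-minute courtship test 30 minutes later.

Comments: This tries just one schedule, using a treatment that does two things at once. Any such design leaves both outcomes ambiguous, since no change may mean an ineffective schedule, and a change may come from the treatment's side effects.

With a shaker, ZT12-ZT0 largely spares morning courtship, whereas ZT16-ZT4 lowers it and sixteen hours cuts it severely. Masking by dawn arousal has been suggested but not tested. Your rack may behave similarly, leading you to dismiss a real effect. Conversely, repeated drops could depress courtship and be mistaken for sleep loss. Please revise before running.

1. Pilot 12-hour and 16-hour windows, each ending at both ZT0 and ZT4.
2. Test about 24 males per group, with undisturbed controls at each hour.
3. Compare ZT12-ZT4 at 15 seconds per minute with ZT20-ZT4 at 30 seconds per minute, keeping the force and total number of drops equal.
4. Attribute a deficit to prolonged sleep loss only if males on the shorter schedule court clearly more.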